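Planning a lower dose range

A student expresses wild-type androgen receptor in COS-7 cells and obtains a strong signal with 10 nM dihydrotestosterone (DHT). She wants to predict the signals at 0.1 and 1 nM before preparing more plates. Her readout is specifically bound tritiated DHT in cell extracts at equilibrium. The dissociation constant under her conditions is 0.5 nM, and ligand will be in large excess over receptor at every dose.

Scale the signal with the ordinary single-site binding equation, occupancy = c / (Kd + c), where c is free hormone concentration and Kd is the dissociation constant. Occupancy is about 0.95 at 10 nM, 0.67 at 1 nM and 0.17 at 0.1 nM. The student should therefore expect about 70% of her existing specific signal at 1 nM and 18% at 0.1 nM.

Such scaling can fail badly when the readout is transcription, because a promoter imposes its own dose response. A PSA reporter in COS-7 cells may be strongly induced at 10 nM yet almost inactive at 1 nM, where a tandem-element reporter responds well. That behavior varies between laboratories, and anyone using a reporter should check it by titrating the actual construct.

Here, however, the counts measure bound hormone directly. No promoter lies between occupancy and signal, so affinity is the right basis for prediction. She can proceed with her planned doses, subtract nonspecific binding measured with excess unlabeled DHT at each concentration, and compare the specific counts with the calculated values.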